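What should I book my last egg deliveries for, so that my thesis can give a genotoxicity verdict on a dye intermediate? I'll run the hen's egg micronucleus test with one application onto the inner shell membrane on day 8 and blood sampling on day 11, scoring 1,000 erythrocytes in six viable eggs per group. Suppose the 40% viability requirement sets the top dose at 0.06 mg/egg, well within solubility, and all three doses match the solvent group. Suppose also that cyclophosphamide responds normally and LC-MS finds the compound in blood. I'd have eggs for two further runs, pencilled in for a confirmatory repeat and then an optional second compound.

A top dose of 0.06 mg/egg is very small, and it is set by embryo survival with solubility to spare. The verdict therefore depends on whether that ceiling allows enough exposure to reveal chromosome damage.

Three doses matching the solvent group are what a non-genotoxic compound would give, but other things could give them too. Unresponsive eggs or failed scoring are ruled out by the normal cyclophosphamide response, which also demonstrates some metabolic activation. Failure to cross the membrane is ruled out by LC-MS, and precipitation is not limiting. What remains is a genotoxic compound that kills the young embryo by another mechanism at doses below those that raise micronuclei. Detection in blood does not exclude this, because it establishes presence without establishing a sufficient concentration.

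An identical repeat would guard against a chance miss, but it would meet the same ceiling and probably return the same negative under either explanation. That ceiling may belong partly to the schedule. The embryo grows rapidly at this stage and its metabolic capacity is developing, so application on day 9 may permit an appreciably higher dose. Sampling on day 11 would still leave about 48 hours for dividing erythroid cells to form micronuclei. Better tolerance is not guaranteed and has to be measured.

If later dosing instead produced an increase, the competing explanations would be chance or disturbed blood formation in dying embryos. A dose-related response in groups meeting the viability requirement, compared with controls treated on the same day, would weigh against both, although it would need confirming. Either outcome therefore has a claim on the final batch.

Book both deliveries for the dye intermediate and give up the second compound. Use the first for day-9 application with day-11 sampling, at doses rising from 0.06 mg/egg with the usual controls, and the second to confirm the result around the highest tolerated dose. A reproducible increase supports a positive verdict. If both runs are flat, report a negative in this assay, stating that toxicity restricted it to low doses if tolerance did not improve.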